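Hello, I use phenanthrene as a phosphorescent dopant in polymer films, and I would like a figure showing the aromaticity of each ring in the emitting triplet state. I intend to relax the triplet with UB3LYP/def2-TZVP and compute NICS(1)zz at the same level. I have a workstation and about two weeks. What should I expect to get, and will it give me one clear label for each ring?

You will get a number for each ring, but any small value may give a label that changes with the method. In the vertical triplets of naphthalene and anthracene, UB3LYP lies about 10–30 ppm above full π-space CASSCF, even with clean spin. Anthracene's outer rings change label as a result, and the gap doesn't reveal which method is closer to the truth. You have a different molecule and a relaxed geometry, so check for the effect directly and don't borrow that range as a correction.

First, relax the triplet and compute UB3LYP-GIAO shieldings as you intended. Next, run UHF-GIAO on those exact coordinates with the same basis, and tabulate both NICS(1)zz values for each ring.

Where both clearly share a sign, keep the label. Where they disagree in sign or either is near zero, the label is method-dependent. Check isotropic NICS(1) there too, as a supplement to the second method.

For such rings, add state-optimized CASSCF(14,14)-GIAO as a third opinion if your workstation allows, using only the orbital shielding contribution. If you need a smaller basis, use it for all three methods. Print both values in the figure and give method-dependent rings their own color.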